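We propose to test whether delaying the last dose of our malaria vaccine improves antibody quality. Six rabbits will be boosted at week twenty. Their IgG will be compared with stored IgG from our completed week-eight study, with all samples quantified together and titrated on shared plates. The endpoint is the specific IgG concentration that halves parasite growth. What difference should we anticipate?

Review: Most readers will worry about assay drift, but measuring everything together deals with that. My concern is that each schedule is observed in only one study. Checks made within one setting cannot show how much the setting contributes. Quantum chemists, for example, can obtain excellent diagnostics for an excited molecule and still get a different aromaticity verdict from a second method.

Here you should anticipate a schedule effect mixed with a cohort effect of unpredictable direction, so a useless delay could look beneficial. On the little evidence available, identically vaccinated rabbit cohorts can differ two- to threefold in potency. This is unexplained and survives re-assay.

Please randomize one batch among both schedules and negative controls, at one facility, bleeding each group equally long after its final dose. Estimate the benefit from these animals only. Reserve the stored IgG for distinguishing drift, seen against its own earlier values, from a cohort or lot effect, seen against the fresh week-eight group.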